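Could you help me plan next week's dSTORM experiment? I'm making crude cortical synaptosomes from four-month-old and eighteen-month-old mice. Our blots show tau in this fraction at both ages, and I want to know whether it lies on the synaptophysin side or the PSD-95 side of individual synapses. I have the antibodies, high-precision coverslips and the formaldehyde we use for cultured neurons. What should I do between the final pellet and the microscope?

Fix with EGS, ethylene glycol bis(succinimidyl succinate), and let the particles attach to positively charged coverslips. Keep the formaldehyde for your cultures. In suspension it clumps synaptosomes even when used briefly, cold and with a glycine quench, so tau in one terminal could end up against another's PSD-95. Discarding large clumps won't remove such pairs.

1. Beforehand, rinse the coverslips in ethanol and treat with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C. Wash three times in water and dry.
2. Make fresh 100 mM EGS (45.6 mg/mL) in dry DMSO.
3. Take up the pellet in ice-cold PBS and pass it once through a 27-gauge needle. Exclude Tris and other amines, which consume EGS. Even unfixed synaptosomes aggregate, so avoid extra pelleting and don't leave either age group waiting.
4. Add 20–25 µL of stock per mL of final suspension, giving 2–2.5 mM, and incubate for 10 minutes.
5. Stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
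6. Rest the suspension on the coverslips for one hour, then rinse twice with PBS. The particles' negative charge holds them there without centrifugation or crosslinking to the glass.
7. Permeabilize in 0.05% Triton X-100 for 10 minutes, block and stain. All three targets can be stained after EGS, but validate your particular antibodies.

Run three controls before assigning tau to either side. First, compare brightfield sizes with an unfixed aliquot at equal density. They should match, and this is worth confirming because support for improved dispersion is qualitative. Second, plate a dilution series and choose a loading where chance neighbors are rare. Pairing that climbs with loading is suspect. Third, mix two separately dyed aliquots before processing and look for particles carrying both colors. Only this last control addresses aggregates that form without fixative, and their frequency after this procedure is unknown.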